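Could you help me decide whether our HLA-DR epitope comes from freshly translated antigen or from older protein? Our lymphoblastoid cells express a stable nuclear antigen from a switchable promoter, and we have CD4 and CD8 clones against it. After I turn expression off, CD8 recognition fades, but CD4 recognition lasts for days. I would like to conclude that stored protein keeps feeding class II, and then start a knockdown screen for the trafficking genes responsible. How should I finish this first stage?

A quick conclusion would count old surface complexes as new supply. Long-lived complexes could sustain your CD4 signal with no further processing, leaving your screen with nothing to detect. Clear the existing epitopes and see whether they return. Prolonged cold acid can do this for both classes in surviving lymphoblastoid cells. Switching expression back on is no substitute, since rebuilding the protein pool can take days.

1. Grow cells with antigen on until presentation is steady. Prepare three arms: expression maintained, expression stopped at stripping, and expression stopped 48 hours beforehand.
2. Wash in PBS. Gently suspend half of each arm in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, and hold for **20 minutes on ice**. Do not shorten this to the customary one to three minutes.
3. Add excess complete medium, wash several times, and reculture alongside the unstripped halves.
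4. Collect aliquots at once, during the first day, and over several more days. Fix for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine, and wash. Otherwise, recovery continues in the assay.
5. Combine 100,000 targets with 2,000 cells of either clone and read interferon-gamma at 18 hours. Titrate peptide to exclude saturation.
6. Subtract the antigen-negative background from both readings, then divide stripped by unstripped within each arm and time. Inspect the raw signals too, because the ratio is unreliable once unstripped recognition approaches background.

The delayed arm is decisive. Substantial CD4 recovery with minimal CD8 recovery supports supply from stored protein, whose persistence you should confirm by blot. Transient CD8 recovery after the immediate strip probably reflects leftover messenger RNA and internal complexes.

This treatment has been tried on only a handful of class II epitopes. Before screening, require near-zero starting recognition, adjusting exposure if necessary, and check both survival and stimulation by peptide-pulsed stripped cells.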